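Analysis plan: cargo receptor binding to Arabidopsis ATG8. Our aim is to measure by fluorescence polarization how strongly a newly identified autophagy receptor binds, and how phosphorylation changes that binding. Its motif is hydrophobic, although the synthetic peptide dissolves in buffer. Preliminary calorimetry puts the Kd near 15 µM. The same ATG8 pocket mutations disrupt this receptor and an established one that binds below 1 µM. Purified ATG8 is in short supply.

The usual first move would be to attach fluorescein to each form of the new peptide. However, a dye can make a soluble motif precipitate even when placed far from it, and 1 µM ATG8 would bind only about 6% of a tracer this weak.

We will instead label the established receptor's known binding fragment and keep both new peptides unlabeled. Its dye tolerance is untested, so we will first check that its fluorescence remains in the supernatant after centrifugation. We will then measure its Kd and set total ATG8 to Kd × f/(1 − f) + f × L, with fraction bound f = 0.5 and total tracer L.

Each unlabeled peptide will be titrated to roughly twenty times its expected inhibition constant, about 300 µM for the unmodified form, solubility permitting. That form must produce a sigmoidal decline toward free-tracer polarization before we accept the assay. Affinities will come from the full competitive equilibrium, since IC50 overstates the inhibition constant. Calorimetry will check their ranking. We will interpret displacement as mutually exclusive binding without claiming identical contacts.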